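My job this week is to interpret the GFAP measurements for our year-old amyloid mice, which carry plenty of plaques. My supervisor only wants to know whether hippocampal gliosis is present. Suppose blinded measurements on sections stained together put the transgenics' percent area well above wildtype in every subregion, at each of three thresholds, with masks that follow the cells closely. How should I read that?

A rushed write-up could go wrong by calling this plaque-associated gliosis, since percent area says nothing about where the amyloid lies. I would need a co-stain for that claim. I have only been asked whether gliosis is present, though.

Could the total be fooling me about that? The troublesome case is a flat or reduced value in plaque-rich mice, because large GFAP-positive clusters can be increasing underneath it. Reports conflict from lab to lab, which is why I need to look at the direction in our own sections. With a flat or reduced value, I would filter the masks by object size and measure again.

Here the direction is plainly upward in every subregion, so the response is already visible. Shared staining, blinding and agreement across thresholds give me good grounds to trust it. A clear rise in total coverage is enough to detect gliosis, and a cluster measurement would not change my answer.

I'll plot one value per animal for each region and tell my supervisor that these mice show hippocampal astrogliosis.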